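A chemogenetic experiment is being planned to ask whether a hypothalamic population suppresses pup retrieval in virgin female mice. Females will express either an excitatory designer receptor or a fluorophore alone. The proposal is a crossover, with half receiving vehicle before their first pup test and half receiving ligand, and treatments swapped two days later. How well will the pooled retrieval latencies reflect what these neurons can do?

A crossover presumes that treatment works equally well whatever came before. Yet with optogenetic activation of perifornical urocortin-3 cell bodies, one unstimulated first pup encounter leaves virgins retrieving promptly under later stimulation, probably because they have learned to parent.

Let D be the latency deficit, relative to controls, in females activated from their first encounter. Let k be the fraction of that deficit surviving an unstimulated start, and p the proportion of females starting on vehicle. Averaging over both histories gives:

Expected deficit = (1 − p)D + pkD = D[1 − p(1 − k)].

The assumed step is that k is also small with chemogenetics. If so, counterbalancing loses about half the deficit, and giving everyone vehicle first loses nearly all. For any k below one, the best p is zero.

Before relying on that assumption, randomise naive females of both groups to a vehicle pup session or a pup-free session, follow with ligand, vehicle, ligand, and compare final-session deficits. Meanwhile, the best bet is to drop the crossover, keep females pup-naive, and give both groups ligand, vehicle, ligand, allowing full washout.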